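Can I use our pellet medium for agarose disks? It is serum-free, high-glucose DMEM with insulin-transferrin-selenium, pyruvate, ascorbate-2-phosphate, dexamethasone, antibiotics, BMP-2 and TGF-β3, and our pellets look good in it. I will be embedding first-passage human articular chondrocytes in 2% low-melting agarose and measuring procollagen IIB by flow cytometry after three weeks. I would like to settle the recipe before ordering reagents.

Most people would simply carry the pellet medium over, and for your experiment that is right.

The transfer becomes risky with human bone marrow mesenchymal stem cells that were isolated and expanded without serum. They can differentiate nicely as pellets yet die within about ten days in agarose, which is why they get 5% of their defined expansion medium, SPE-IV, throughout induction. You are embedding chondrocytes, which survive in agarose without that addition, so leave your recipe as it is.

Cast 100 µL disks at 9 million cells/mL and keep them in 24-well plates. Replace the medium on each of the first three days and every two to four days afterward. On day 21, release the cells with 500 µL of 100 U/mL agarase per disk for one hour at 37°C. Label with a fixable viability dye before fixing, permeabilizing and staining for IIB, and analyze only live cells. Release may itself damage cells, so stain a spare undigested disk if you also want to report survival.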